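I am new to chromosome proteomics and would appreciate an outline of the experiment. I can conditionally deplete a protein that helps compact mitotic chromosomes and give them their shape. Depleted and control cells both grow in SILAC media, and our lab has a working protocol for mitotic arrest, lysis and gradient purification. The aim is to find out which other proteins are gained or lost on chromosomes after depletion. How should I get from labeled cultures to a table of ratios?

The main decision is when to mix. SILAC users normally combine equal cell numbers at the outset, which assumes that both kinds of chromosome withstand purification equally. Removing a compaction protein may break that assumption. With a condensin-like defect, be prepared to recover only about half as many mutant chromosomes, making unchanged proteins appear reduced. Histone normalization alone may leave the results uninterpretable, possibly because co-purifying material does not track chromosome yield.

Begin with a pilot measuring purified DNA per mitotic cell in each condition. If yields are comparable, early mixing is fine. If the depleted yield is lower while micrococcal nuclease ladders show the same spacing, poor recovery is the likely cause. This check matters because fragility has only been inferred, for condensin in a single cell line.

When recovery differs, proceed as follows.

1. Deplete only as long as you can still obtain roughly 80% mitotic cells, since interphase nuclei contaminate the preparation.
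2. Isolate the two populations separately under matched conditions. Grow surplus depleted cells, and pool about three preparations per condition to smooth out handling differences.
3. Quantify the purified DNA with PicoGreen, staying in the linear range and measuring before SDS buffer goes in.
4. Mix equal DNA masses, which is the step that removes the bias. For a mass m available from the smaller pool, each volume is m divided by that pool's DNA concentration. Handle them together thereafter.
5. Inspect the raw core histone ratios, which should all be near one. Otherwise, revisit the DNA assay and allow for a real histone change.
6. Remove the remaining mixing error by tabulating log2(R_protein/R_H4), where R is depleted/control.

Your target's partners should drop selectively. Small shifts need to recur in independent pools, since the isolations no longer share their errors. The table describes only chromosomes that survived, so verify the main findings by microscopy in intact cells.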